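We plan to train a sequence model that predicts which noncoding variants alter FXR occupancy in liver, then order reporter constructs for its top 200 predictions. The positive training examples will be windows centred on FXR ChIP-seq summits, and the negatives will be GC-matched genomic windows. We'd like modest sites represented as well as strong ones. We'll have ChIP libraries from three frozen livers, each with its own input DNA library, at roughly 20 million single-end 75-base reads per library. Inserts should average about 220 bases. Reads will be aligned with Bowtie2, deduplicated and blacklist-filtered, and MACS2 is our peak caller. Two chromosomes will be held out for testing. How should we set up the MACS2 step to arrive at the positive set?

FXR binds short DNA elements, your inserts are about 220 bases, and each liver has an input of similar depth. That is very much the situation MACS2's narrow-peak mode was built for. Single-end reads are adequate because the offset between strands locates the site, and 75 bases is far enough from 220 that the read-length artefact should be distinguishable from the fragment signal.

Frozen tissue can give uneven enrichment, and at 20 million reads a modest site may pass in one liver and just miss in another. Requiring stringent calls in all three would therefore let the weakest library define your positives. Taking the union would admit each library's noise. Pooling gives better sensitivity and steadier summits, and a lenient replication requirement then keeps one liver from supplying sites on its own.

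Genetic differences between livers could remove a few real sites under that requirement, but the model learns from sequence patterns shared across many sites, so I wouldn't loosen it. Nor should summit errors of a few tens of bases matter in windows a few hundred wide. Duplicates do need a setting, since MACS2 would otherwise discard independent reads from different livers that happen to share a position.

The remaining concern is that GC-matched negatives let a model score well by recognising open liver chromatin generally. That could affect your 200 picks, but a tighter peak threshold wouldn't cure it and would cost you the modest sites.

Before accepting those modest sites, I should ask whether they are local peaks in the ChIP at all. Once given an input, MACS2 stops using the ChIP's own surroundings as background. A broad, slight excess over input can then yield a summit with nothing bound beneath it, and replication won't remove a bias that the livers share. Whether this adds a handful of windows or swamps your positives can't be worked out in advance. Omitting the control in a parallel run would identify the calls that depend on it.

I would call the pooled, separately deduplicated ChIP files both with and without the inputs, using -f BAM, your effective genome size, --keep-dup all, -q 0.05 and --call-summits. Set --nomodel --extsize 220 in both, so that a poor fragment estimate can't distort the counts.

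Build the positive set from the shared peaks. Examine those gained with input separately, and add them only if their summits clearly exceed the neighbouring ChIP coverage and the group shows central IR1 enrichment on the training chromosomes. Examining them apart matters because strong sites can make a noisy list look healthy overall. I'm fairly confident this gives sound labels, though I can't predict how many modest sites will survive.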